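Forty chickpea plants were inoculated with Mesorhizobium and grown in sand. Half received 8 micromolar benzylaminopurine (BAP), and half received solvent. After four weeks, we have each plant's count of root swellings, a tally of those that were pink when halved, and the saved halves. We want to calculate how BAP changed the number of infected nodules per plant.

Start with what produces a swelling. Rhizobia induce I infected nodules, while the cytokinin induces P pseudonodules without rhizobia, so the total is N = I + P.

In chickpea, some fraction q of mature pseudonodules turns pink. Even if every infected nodule is pink, the pink tally equals I + qP. Because qP is added only under BAP, it can conceal inhibition or imitate stimulation. Peripheral vascular bundles occur in both structures, so they cannot separate the terms either.

Infected cells, however, belong only to I. Cut central sections, including from pink specimens, and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infection. Only smaller cells with unstained interiors across several sections mean none. Disregard walls, and list decayed specimens as unscorable.

If k of n scorable, randomly chosen structures are infected, then I ≈ N × k/n. Calculate this within each plant, since treatment can change the fraction.

Evidence about q is thin and qualitative, so no fixed correction exists. Check colour and staining against uninoculated BAP-treated plants and inoculated solvent-treated plants.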